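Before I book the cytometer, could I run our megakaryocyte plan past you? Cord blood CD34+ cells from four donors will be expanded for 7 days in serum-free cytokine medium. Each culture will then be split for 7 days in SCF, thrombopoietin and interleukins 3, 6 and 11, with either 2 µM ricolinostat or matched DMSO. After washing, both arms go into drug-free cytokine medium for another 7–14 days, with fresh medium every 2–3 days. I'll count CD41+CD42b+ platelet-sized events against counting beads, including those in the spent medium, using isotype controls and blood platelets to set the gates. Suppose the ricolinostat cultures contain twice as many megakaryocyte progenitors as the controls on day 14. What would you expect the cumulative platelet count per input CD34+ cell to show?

I start with what else ricolinostat does. Inhibiting HDAC6 increases acetylation of tubulin and cortactin and can impair proplatelet formation in human megakaryocytes, and 2 µM may also affect class I HDACs. That would matter if the drug were present during platelet release. Here, though, a reversible inhibitor is washed out at the progenitor stage, followed by one to two weeks of medium changes. Cancelling the advantage would require a lasting halving of output per progenitor, which seems unlikely. DMSO is matched, and both arms receive the same cytokines.

Next I consider the medium, plastic and washes. Platelets left at 37°C shed CD42b, some stick to surfaces, and gentle cell spins leave them in the supernatant. Counting the spent medium recovers the main potential loss, and collecting every two to three days limits ageing. The remaining losses should remove a similar fraction from each arm, unless the richer cultures become much more crowded. They will lower the absolute yield more than they alter the ratio.

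Finally, pipetting and cell death can produce platelet-sized fragments carrying CD41, which isotype controls won't exclude. Requiring CD42b and using blood platelets to set the gate removes much of this debris, while the beads correct for the volume sampled. To manufacture a twofold difference, fragmentation would have to be much greater in the treated arm long after washout, and I see little reason to expect that.

I would expect more cumulative CD41+CD42b+ platelets per input CD34+ cell with ricolinostat, roughly 1.5- to 2-fold, with the gap developing as the megakaryocytes mature and varying among donors. That would reflect more progenitors, without implying that each makes more platelets. I would book the cytometer for each medium change as well as the final harvest, so that every collection is counted fresh.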